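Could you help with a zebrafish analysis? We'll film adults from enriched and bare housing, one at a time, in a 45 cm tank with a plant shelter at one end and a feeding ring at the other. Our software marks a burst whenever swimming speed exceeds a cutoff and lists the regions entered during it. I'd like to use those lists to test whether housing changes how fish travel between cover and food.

I recommend scoring the bursts under four windows: the burst alone, and the burst with 0.5, 1 and 2 s of track added at each end. Your software's lists locate fast swimming, which need not include where a fish set out or stopped.

In rats learning platform avoidance, adding a second either side of brief darts can leave a large group difference in zone labels undetectable and reveal others. That is established for rats in small chambers, so you need to find out whether it applies to your tank.

For each window, classify bursts as shelter only, ring only, both or neither. Calculate each fish's shares, compare housing groups, and set the results beside the burst-only ones. This tests whether these windows matter, without explaining why. Call a burst part of a journey only if the track shows one continuous swim between goals.

If everything agrees, report that stability without claiming origins or destinations, because a long swim could outlast every window. If a conclusion shifts, report it under all four.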